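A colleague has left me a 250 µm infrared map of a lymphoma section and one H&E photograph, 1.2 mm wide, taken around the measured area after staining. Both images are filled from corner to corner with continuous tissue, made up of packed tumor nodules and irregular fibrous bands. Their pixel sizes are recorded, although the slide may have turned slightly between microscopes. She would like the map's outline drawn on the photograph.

My default is to cluster the two images and maximize mutual information (MI). I would distrust that on a whole slide, where windows containing glass can score well because MI accepts tissue paired with background as agreement. Here, though, both images contain only tissue, so no candidate window can make that pairing. A background penalty would be zero everywhere. Plain MI is the right score.

First I'll downsample the photograph to the infrared pixel size, so that each spectrum faces one color value. I'll apply our usual spectral preprocessing and run k-means separately on the two images, starting with eight clusters for the spectra and ten for the stain. I don't have to decide which clusters correspond, since MI measures how well one set of labels predicts the other.

For each placement that keeps the map inside the photograph, I'll count the label pairs and divide by the number of map pixels to get p(i,j). Row and column sums give p(i) and p(j). The score is MI = Σ p(i,j)·log₂[p(i,j)/(p(i)p(j))], with empty cells contributing nothing, and I want its maximum.

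Because the slide may have turned, I'll repeat the translations over a range of angles. If that is slow, I'll register the map against itself to see how wide the peak is in shift and angle. Those widths will set a coarse grid, whose spacing I can halve repeatedly around the best candidates without altering the images.

Finally, I'll overlay the winner and follow the fibrous bands from one image into the other. Nodules can resemble each other, so I'll also rerun with a few different cluster counts. If the bands agree and the position holds, I'll draw the outline and send it to her.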